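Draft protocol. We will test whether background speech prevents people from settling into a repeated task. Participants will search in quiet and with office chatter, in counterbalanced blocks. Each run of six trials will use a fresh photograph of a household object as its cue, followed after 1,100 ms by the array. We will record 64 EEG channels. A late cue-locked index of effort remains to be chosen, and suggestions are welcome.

Comments. The conclusion will rest on comparing two slopes, and a slope has no interpretation until the underlying wave is known. If an index is imported from other stimuli and its polarity is wrong, the condition with the greatest reduction appears to have the greatest increase.

The likely import here is the late positive component (LPC), which falls as simple shapes repeat. Object photographs can instead evoke a frontocentral negative slow wave, whose decline makes voltage rise. That label is provisional and the cause uncertain. If the wave declined faster in quiet, an LPC account would say that silence makes the task increasingly effortful. Please add these steps.

1. Use averaged mastoids and a 200 ms pre-cue baseline.
2. Before testing, collapse across repetitions and sound conditions. Plot Fz, Cz and Pz, and map 475–700 ms. Adopt "LPC" for a centroparietal positivity, or "negative slow wave" for a sustained frontocentral negativity.
3. Score the N2 (200–250 ms, Cz) and N400 (350–450 ms) apart from the late wave. If the late wave follows the N400 in both distribution and repetition pattern, allow that it may reflect familiarity.
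4. For a slow wave, take signed mean Cz voltage over 475–700 ms for each repetition in each condition.
5. Compare later-minus-first differences between quiet and chatter, alongside performance, reading a more positive difference as a greater reduction in the slow wave.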